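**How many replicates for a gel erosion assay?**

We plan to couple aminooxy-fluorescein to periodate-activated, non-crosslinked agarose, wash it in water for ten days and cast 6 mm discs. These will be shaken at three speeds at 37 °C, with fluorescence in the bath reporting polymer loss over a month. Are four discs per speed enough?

**Best answer**

Your assay counts every escaping label as a piece of the material, which assumes that washing has removed all the unattached label. A matrix that gives up small molecules slowly can go on releasing them throughout an experiment, and replicates will all share that bias.

Fluorescein behaves this way in agarose, probably because the polymer retains it noncovalently. After your wash, roughly half the signal could still be mobile. As it seeps out, even an intact disc will appear to erode.

Choose your replicate number from a pilot with purified material, since weeks in water still leave free dye. For 150 mg of dry agarose, rinse with water, acetone and a little DMSO, then dissolve completely in 20 mL DMSO. Precipitate with acetone, filter and soak overnight in 200 mL acetone. Rinse and air-dry for two days, excluding light throughout.

Before the pilot, recast some and measure fluorescence recovery after photobleaching, however clean the washes look. Follow several 10 µm spots for about 500 seconds, and one for 1–2 hours. Start shaking discs only when recovery is indistinguishable from zero.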